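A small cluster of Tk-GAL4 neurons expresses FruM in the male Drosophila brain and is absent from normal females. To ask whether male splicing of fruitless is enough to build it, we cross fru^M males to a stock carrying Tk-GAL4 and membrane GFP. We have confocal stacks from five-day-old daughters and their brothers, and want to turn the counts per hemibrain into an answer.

A counted cell must be both specified and labeled. Specification depends on both fru alleles: it is incomplete in fru^M/+ females, whereas females with fru^M over the fru^4-40 deficiency reach the male five or six cells. Each has one FruM-producing copy, so copy number cannot predict the count. For mean counts,

male − heterozygous female = (male − fru^M/fru^4-40 female) + (fru^M/fru^4-40 female − heterozygous female).

Only the first bracket tests sufficiency. The second measures the other allele's effect. Therefore add fru^M/fru^4-40 females and label every group identically, avoiding fru^FLP, which is hypomorphic and changes the allele pair.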